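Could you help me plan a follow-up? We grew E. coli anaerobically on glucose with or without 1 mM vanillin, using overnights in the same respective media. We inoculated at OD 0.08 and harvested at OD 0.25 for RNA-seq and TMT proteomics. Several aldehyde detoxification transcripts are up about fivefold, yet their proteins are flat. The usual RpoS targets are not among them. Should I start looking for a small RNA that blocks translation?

Measure those proteins in both overnights first. After only 1.6 doublings, about a third of your biomass is inherited. Your treated overnight may have cleared its vanillin and relaxed, while the fermenting control accumulated acetaldehyde and made more of the same enzymes. That head start would hide induction despite matched media, and it requires no RpoS targets.

The evidence for this mechanism is circumstantial, so also repeat with precultures kept exponential for about eight doublings. Pursue the small RNA if the gap persists after allowing for TMT compression, or if the inocula cannot explain it.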